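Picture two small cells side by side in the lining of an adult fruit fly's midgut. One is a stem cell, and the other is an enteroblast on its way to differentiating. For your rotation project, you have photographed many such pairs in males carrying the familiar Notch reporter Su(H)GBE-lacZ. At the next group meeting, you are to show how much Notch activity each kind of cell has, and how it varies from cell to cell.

You might measure those pictures and announce that Notch is off in stem cells. But stem cells do have a little activity, and this reporter leaves them at background. Their apparent variation would be largely noise, and collecting more light is unlikely to rescue it.

So the big decision is which fly to use. Choose E(spl)mβ-lacZ. Enteroblasts express it strongly, and stem cells generally express it at a much lower level. Don't grab just any family member, because m8, for instance, also oscillates independently of Notch.

You need three groups: flies with the reporter, flies without it, and flies with both the reporter and Notch RNAi. Drive the RNAi with Dl-Gal4 or esg-Gal4 under temperature-sensitive Gal80. Raise the animals at 18°C, then give the adults up to a week at 29°C. Keep temperature and reporter copy number matched in your comparison flies.

Next, stain for Delta, β-galactosidase and DNA. Small cells with Delta are your stem cells. Their progenitor neighbours without Delta are enteroblasts, and esg-driven GFP helps you find them. You can't sort by lacZ positivity now, can you? Both types have it.

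On a few pilot guts, find settings that lift stem cells above the reporter-free background. If enteroblasts saturate, add a lower exposure and cross-calibrate the two. Outline each cell in three dimensions, then shrink the outline to keep out its neighbour's glow. Take the mean inside, subtract the median of matching reporter-free cells, and plot every value beside the controls, with no threshold.

Now, is that faint signal really Notch? If so, the RNAi should bring it down to about background. Losing Notch also gives you clusters of stem-like cells and removes bright enteroblasts, so make sure normal stem cells still show signal when no bright cell is nearby.

Finally, the evidence for this reporter is qualitative, so validate the measurements on your own images. The enzyme accumulates over time, and twice as bright need not mean twice as active.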